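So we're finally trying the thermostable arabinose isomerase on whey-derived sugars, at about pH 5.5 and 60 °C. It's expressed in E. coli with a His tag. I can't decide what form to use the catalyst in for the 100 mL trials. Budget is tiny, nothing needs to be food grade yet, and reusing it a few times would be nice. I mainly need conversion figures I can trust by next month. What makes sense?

I'd use soluble enzyme, cleaned up on a gravity Ni-NTA column, with a fresh dose from one batch for each trial. That gives the most trustworthy figures by next month. Heated lysate is cheaper, but the enzyme in it can precipitate at pH 5.5, which would look like poor conversion. Leftover host material or the heating itself may be responsible, so test any heat step on a small portion first.

Start with 1 to 2 L of culture, spin the lysate, purify on a few millilitres of reusable resin and dialyse at pH 7.5, acidifying only at reaction setup. Scout at 1 mL with 0.2 to 1 mg/mL enzyme and 1 mM manganese chloride, checking that it stays soluble and active in your actual feed. Include some lysate heated at 65 °C for 20 minutes at pH 7.5 and spun. After a full run, compare supernatants and pellets on a gel. If the heated enzyme stays soluble and converts as well, it's a fair economy for later batches.

Assuming you're making tagatose, hydrolyse the lactose first and remove residual whey protein. Sample over 48 hours, check the pH holds, and include enzyme-free and pure galactose controls. Use HPLC if you can, because other sugars interfere with colour assays. Equilibrium limits conversion to very roughly 30 to 50%, so add fresh enzyme at the plateau to see whether you've reached it or the catalyst has died.

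For reuse, try whole cells in 2% calcium alginate beads alongside. They're cheap and easy to strain out, and become the better choice if enzyme supply is limiting, although diffusion slows them and phosphate or citrate softens them. Avoid reusing enzyme on Ni-NTA, since His tags bind poorly at pH 5.5.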